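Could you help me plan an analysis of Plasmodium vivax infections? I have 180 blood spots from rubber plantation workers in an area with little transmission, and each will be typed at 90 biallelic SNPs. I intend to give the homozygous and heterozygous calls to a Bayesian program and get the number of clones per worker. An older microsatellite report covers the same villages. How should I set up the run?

For these calls you can use THE REAL McCOIL's categorical method, but choose its upper bound, maxCOI, deliberately. Leaving plenty of room has a cost. In simulated low-transmission P. falciparum, a cap of 20 with the default start of 15 puts some single-clone samples in the teens although they have no heterozygous calls. Most samples come out well, but the mean rises. A cap equal to the true maximum is more accurate.

That knowledge comes from falciparum simulations, so for vivax I would treat it as a reason for precaution.

Begin with a cap that is realistic for your villages. Try the highest clone count in the microsatellite report first, bearing in mind that the benefit of borrowing a cap this way isn't established. Set the starting value within it.

Then count each worker's heterozygous calls and plot the estimates against those counts. Workers with none should sit near 1. Mark any well above that as likely artifacts, including those stopped at the cap, and put both settings in your methods.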